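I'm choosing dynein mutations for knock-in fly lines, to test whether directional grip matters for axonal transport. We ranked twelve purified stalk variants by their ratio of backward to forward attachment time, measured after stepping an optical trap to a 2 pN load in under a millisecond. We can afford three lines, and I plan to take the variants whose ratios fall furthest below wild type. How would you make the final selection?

Picking from this ranking could give you three fly lines whose mutations merely change the response to a sudden jerk. Submillisecond loading can make a stalk fragment look directional when it is symmetric under slow pulls, so even your wild-type reference is uncertain. The cause and generality of this effect aren't established, which makes a direct check worthwhile.

Rebuild the ranking with ramps, starting with wild type. With the trap stationary, move the stage in alternating directions so that speed times stiffness is 5–6 pN/s. Analyze only events beginning at zero load. In each force bin, divide the ruptures by the bin width and by the number of attachments reaching that force, keeping bins narrow. Multiply by the loading rate fitted over the 200 ms before those ruptures. You now have off-rates for bootstrapping a forward-to-backward ratio near 2 pN.

Verify that nucleotide-free whole motor domain shows its expected asymmetry, then compare ramp and step rates in each direction. Choose mutations that reduce asymmetry under ramps. If the wild-type stalk has none to lose, rescreen in the whole motor domain before making flies.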